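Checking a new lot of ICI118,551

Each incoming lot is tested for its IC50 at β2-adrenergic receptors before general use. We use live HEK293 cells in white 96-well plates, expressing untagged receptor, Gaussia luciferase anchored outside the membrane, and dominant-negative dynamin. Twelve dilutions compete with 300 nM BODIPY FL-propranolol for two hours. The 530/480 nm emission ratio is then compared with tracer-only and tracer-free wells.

The signal arises from bound tracer near the luciferase, so it reflects both occupancy and surface receptor density.

1. Incubate for both hours on ice to get a normal curve. At room temperature, low ICI118,551 concentrations raise the signal despite the dynamin block, possibly by bringing receptors to the surface, though this is untested.
2. Add 5 µM native coelenterazine and read promptly without washing, because the plate warms quickly.
3. Subtract tracer-free background, normalize to tracer alone and fit only a monotonic decline. Never delete or constrain away reproducible points above 100%, because they warn that the IC50 is unreliable.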